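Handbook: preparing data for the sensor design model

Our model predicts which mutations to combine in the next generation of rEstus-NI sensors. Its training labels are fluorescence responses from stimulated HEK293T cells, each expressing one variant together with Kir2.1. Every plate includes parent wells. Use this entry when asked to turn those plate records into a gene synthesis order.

Collect new labels with a weakly interfering channel before training.

1. Substitute Kir2.2, titrated against resting potential, because Kir2.1 reduces sensor responses and shifts midpoints positive independently of conduction.
2. Clamp the parent and several variants from −120 to +80 mV with and without Kir2.2. Require similar amplitudes, midpoints and rankings, because substitutes can also interfere slightly.
3. Remeasure the library, including poor performers. Kir2.1 penalizes mutants unequally, so parent wells cannot correct the old scores.
4. Train and order from the new labels. Otherwise, the model may combine mutations that merely resist Kir2.1.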